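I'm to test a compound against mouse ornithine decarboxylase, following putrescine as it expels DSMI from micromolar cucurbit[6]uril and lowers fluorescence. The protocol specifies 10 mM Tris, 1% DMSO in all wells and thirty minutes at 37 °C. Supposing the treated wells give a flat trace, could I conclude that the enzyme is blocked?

I'd be trusting a bulk additive to do nothing, when faint affinities become powerful at high concentration. A solubilising detergent can make a protein melt well below its published temperature, probably by binding the greasy surfaces that unfolding exposes.

My additive is 140 mM DMSO, which competes with DSMI for the host. With about a twentieth of the signal left, even fully active enzyme would look nearly flat. So no, I couldn't.

Since roughly 0.056% halves the signal, matching the vehicle is no rescue. I need about 0.005% or less at detection, through an aqueous stock or a separate reaction diluted 200-fold, provided putrescine stays detectable. I'll accept inhibition only when treated samples stay bright, untreated ones fall, and the compound leaves a putrescine spike's effect intact.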